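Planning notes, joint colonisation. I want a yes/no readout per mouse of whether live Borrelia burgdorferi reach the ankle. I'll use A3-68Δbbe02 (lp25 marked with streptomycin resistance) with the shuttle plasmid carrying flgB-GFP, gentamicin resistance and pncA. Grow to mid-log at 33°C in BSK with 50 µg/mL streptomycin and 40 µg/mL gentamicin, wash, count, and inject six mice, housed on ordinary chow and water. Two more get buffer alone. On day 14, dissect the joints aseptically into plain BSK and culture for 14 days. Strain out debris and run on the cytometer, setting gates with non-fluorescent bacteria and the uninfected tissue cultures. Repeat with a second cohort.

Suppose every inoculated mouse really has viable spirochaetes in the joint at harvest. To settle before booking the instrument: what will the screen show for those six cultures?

The flgB promoter is constitutive, so spirochaetes carrying the shuttle plasmid make GFP as they grow out in BSK. Could four weeks without gentamicin lose the reporter? This strain already has pncA on lp25, so the shuttle copy won't enforce retention in the mouse. However, these vectors are generally fairly stable over weeks, and the inoculum starts fully selected. A false negative would need almost complete loss from a joint's population. Outgrowth should give roughly millions of cells per mL, so even a fluorescent minority would score.

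All six cultures should therefore show a clear GFP-positive population above both control gates, possibly alongside some dark cells. Book the cytometer.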